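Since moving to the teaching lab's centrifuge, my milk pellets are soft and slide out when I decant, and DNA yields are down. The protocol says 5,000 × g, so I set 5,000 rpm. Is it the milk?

It's almost certainly the setting, because rpm and × g are different units. In a rotor of 10 cm radius, 5,000 rpm gives only about 2,800 × g, so pellets pack loosely and cells get poured away.

Switch the display to RCF and enter 5,000. If it only shows rpm, look up the rotor radius: you need about 7,500 rpm at 8 cm, 6,700 at 10 cm or 5,500 at 15 cm. Check the rotor and tube ratings first. If it can't get there, spin proportionally longer, roughly twice as long at 2,800 × g.

Spin at 4 °C if possible to firm up the fat, use a gentle brake, and pipette off the supernatant. Re-extract any affected samples you need to compare quantitatively.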